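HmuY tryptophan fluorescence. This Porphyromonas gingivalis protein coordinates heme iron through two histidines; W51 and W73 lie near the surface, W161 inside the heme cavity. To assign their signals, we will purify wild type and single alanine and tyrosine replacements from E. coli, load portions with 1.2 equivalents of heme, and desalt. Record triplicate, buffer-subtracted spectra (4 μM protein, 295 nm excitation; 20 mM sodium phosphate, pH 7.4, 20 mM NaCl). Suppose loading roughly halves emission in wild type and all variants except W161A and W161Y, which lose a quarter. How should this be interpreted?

Heme quenches tryptophan by energy transfer that depends steeply on distance, so I would expect a residue inside the cavity to lose the most emission. Removing it should leave a less quenchable signal, as observed. Excitation at 295 nm means the substituted tyrosines contribute very little.

Could the W161 variants simply hold less heme after desalting? To explain the whole difference, both would need about half the wild-type occupancy. That requires a dissociation constant in the micromolar range or substantial misfolding. Both histidine ligands remain, such coordination is usually very tight, and the conservative tyrosine replacement behaves like alanine. I therefore think this unlikely, and the Soret position and intensity per mole of protein would readily confirm comparable loading.

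I also need to consider light absorbed by the bound heme. Taking a rough extinction coefficient of 15,000 to 25,000 per molar per centimetre at the excitation and emission wavelengths, 4 μM gives absorbances of 0.06 to 0.10. In a 1 cm cell, that removes roughly 13 to 20% of the signal, and less in a smaller cell. This could account for much of the residual quarter, but it affects equally loaded proteins alike. A 15% attenuation, for example, would leave true quenching of about 41% in wild type and 12% without W161, preserving the contrast.

I would read the result as showing that W161 is the tryptophan most responsive to heme binding, consistent with its position in the cavity. W51 and W73 supply most of the remaining emission and are quenched more weakly, with absorbance correction needed before quantifying that longer-range effect. The smaller drop in W161A and W161Y does not by itself indicate weaker binding. Nor does it mean that W161 supplies exactly half the quenching, because each percentage refers to a different apoprotein intensity.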